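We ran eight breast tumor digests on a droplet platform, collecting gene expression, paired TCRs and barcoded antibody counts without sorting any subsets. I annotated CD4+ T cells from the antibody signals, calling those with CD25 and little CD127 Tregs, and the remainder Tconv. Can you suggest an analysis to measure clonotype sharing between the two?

Move the CD25+CD127+ cells out of Tconv and into a third group before counting any clones. In breast tumors they can carry an activated Treg program, whether CD127 is read by fluorescence or by barcode. They can also account for much of the sharing with Tregs, which your labels would score as crossing lineages.

Next, check their RNA against CD25-negative and CD25+CD127-low cells within each tumor, because this expectation rests on few patients. Look for FOXP3, CTLA4, CCR8 and LAYN alongside TNFRSF4 and TNFRSF9, with IL7R present but below conventional levels. If that program is missing and CD40LG, TCF7 and ANXA1 are high, favor conventional identity. Examine individual cells, since an average can conceal a mixture.

For each donor, score all three pairs by Morisita–Horn similarity, 2Σxy/(Σx² + Σy²), where x and y are matching clonotype frequencies. Report clonotypes spanning all three groups and the fraction of Tregs whose clonotype appears in each other group. Keep your original annotation only as a sensitivity check, and avoid inferring a direction of conversion from sharing.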